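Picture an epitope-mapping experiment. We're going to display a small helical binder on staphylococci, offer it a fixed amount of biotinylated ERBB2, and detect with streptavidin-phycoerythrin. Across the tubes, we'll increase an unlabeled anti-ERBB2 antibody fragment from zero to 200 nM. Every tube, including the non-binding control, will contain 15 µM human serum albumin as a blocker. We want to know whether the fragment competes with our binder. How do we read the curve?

Compare each tube with the one lacking the fragment, after subtracting background. You may remember that taking albumin up to hundreds of micromolar brightens ERBB2 binders in this system while leaving negative controls unchanged. That kind of titration calls for an unrelated target binder that doesn't bind albumin, run all the way through.

Now look at our albumin. It is low, and it's identical in every tube, so it cannot tilt this curve. Use the ordinary flat baseline, and read a dose-dependent drop as competition by the fragment.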